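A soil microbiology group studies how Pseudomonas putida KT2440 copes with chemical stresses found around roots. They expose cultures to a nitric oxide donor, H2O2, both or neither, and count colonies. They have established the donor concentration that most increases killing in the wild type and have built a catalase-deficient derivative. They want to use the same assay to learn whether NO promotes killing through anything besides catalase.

Each colony count reflects several NO effects acting together. Independent agents would give surviving fractions that multiply, so define the interaction as I = log10[S(both)/(S(donor) × S(H2O2))].

As a rough model at fixed peroxide, write I(d) = P(d) − C(d) − R(d), where d is donor dose. P represents protection, C sensitization through catalase inhibition, and R sensitization through blocked respiration, which promotes iron reduction and Fenton damage.

R plateaus at low doses. C keeps rising, which pushes the wild-type optimum upward. Deleting catalase leaves I(d) = P(d) − R(d). Beyond the plateau, additional donor adds only protection, so I can reach zero at the old optimum even when R is large.

It follows that the mutant should be tested where R first saturates. Find the smallest dose that halts oxygen uptake, and test from there to about fivefold higher. Cross these doses with peroxide levels around the bacteriostatic one, including single-agent controls. Reproducibly negative I reveals remaining sensitization.

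The underlying evidence comes from one E. coli background and medium, so plot I against dose to check the shape in P. putida.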